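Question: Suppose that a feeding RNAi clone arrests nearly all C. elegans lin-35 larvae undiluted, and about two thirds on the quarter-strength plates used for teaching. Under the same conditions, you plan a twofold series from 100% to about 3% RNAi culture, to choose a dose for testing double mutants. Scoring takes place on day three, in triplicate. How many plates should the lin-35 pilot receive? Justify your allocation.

Model answer: The count depends on whether broad steps are suitable for weakening an almost saturated response. They can fail when full dose scarcely exceeds a threshold, because the first dilution then skips the transition. This probably explains why cel-1 arrest in lin-35 can sink to about 5% at two-thirds strength.

Such a collapse requires a narrow margin at the top. This clone still arrests most larvae after fourfold dilution, so that condition is absent. The low baseline must lie below 25%, where the proposed series has three mixtures.

Keep the twofold design. Six mixtures and a vector-only control, each in triplicate, require 21 plates. Prepare them from density-matched cultures, and carry the strongest mixture giving roughly 5–20% arrest forward to the double mutants.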